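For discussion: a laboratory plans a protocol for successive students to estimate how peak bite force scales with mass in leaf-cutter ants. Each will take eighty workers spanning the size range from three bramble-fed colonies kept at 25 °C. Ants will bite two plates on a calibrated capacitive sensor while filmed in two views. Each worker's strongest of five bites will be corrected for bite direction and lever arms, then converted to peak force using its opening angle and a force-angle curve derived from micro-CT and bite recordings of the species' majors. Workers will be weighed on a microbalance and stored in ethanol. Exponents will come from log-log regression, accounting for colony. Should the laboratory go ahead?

The sensor registers the force an ant chooses to apply at whatever opening the plates impose, so I want to follow how that becomes peak force. Calibration, two camera views and the lever corrections deal with the external geometry. Taking the strongest of five bites reduces the influence of half-hearted attempts, although it cannot guarantee maximal effort. Diet and temperature are controlled, and ethanol cannot distort mass if weighing comes first, as described.

The angle conversion holds my attention longer. With a fixed plate separation, small workers must open their mandibles much wider than majors. Force depends on opening through muscle length and leverage, so correcting for it is right. However, the correction then varies systematically with body mass, and any error in it passes directly into the exponent. The majors' curve will transfer if smaller workers have similar joint geometry and relative fibre lengths, but that similarity is partly what a scaling study sets out to test.

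If true peak force simply followed mass to the two-thirds power, could this protocol report something else? It could, if the borrowed curve fell too steeply or too gently at wide openings. As a rough illustration, a 30% error at the small end of a thirtyfold mass range shifts the exponent by about 0.08. That would not erase strong allometry, but it could create or conceal a modest departure. Successive students would agree with one another because they would all inherit the same curve.

I would go ahead after one check, done once before the protocol is fixed: record small and medium workers at several plate separations and compare their normalized force-angle curves with the majors'. If they agree, the single curve stands; otherwise, the same recordings supply size-specific curves. I am confident that a mismatch would bias the exponent, but unsure whether it is large in this species.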